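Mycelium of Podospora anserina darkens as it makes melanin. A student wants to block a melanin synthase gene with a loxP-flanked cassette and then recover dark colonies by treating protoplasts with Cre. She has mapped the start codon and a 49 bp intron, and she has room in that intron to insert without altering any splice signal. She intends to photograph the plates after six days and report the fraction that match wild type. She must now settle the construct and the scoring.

Place the cassette about 7 bp upstream of the start codon, with no native sequence removed. The questions below explain this choice.

**1. Why not use the intron, if the cassette would abolish melanin there too?**

The site must also tolerate what Cre leaves, namely one 34 bp loxP and any outer cloning sequence. In so small an intron, this can markedly impair the gene even with all splice signals present. Upstream, a minimal remnant that creates no start codon can have almost no effect.

**2. How would the intron design distort her reported fraction?**

Fully excised colonies might darken slowly and remain lighter. Requiring a match to wild type would reject them and make Cre seem inefficient.

**3. Can she take upstream recovery for granted?**

She cannot, because the evidence is limited and other groups' results are mixed. She should identify excisants by PCR, looking for the wild-type length plus the remnant and no cassette band. She should then grow several alongside wild type and the disrupted parent from equal inocula, and choose her day and threshold from the onset and depth of colour.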